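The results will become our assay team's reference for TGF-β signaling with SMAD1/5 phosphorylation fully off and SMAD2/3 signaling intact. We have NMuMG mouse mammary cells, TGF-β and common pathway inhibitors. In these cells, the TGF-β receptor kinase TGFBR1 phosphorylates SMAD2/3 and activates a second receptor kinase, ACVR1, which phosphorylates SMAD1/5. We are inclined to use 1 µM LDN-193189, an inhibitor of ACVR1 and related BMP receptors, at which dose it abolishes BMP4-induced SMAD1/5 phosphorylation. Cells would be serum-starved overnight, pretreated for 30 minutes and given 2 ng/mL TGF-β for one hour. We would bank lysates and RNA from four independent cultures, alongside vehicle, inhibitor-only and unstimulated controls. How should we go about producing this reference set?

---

The 1 µM dose was established against BMP4, but the reference concerns TGF-β, which reaches SMAD1/5 by a different route. During the hour of stimulation, TGFBR1 keeps activating ACVR1. LDN-193189 competes reversibly with ATP, so any ACVR1 that is momentarily free of drug can still phosphorylate its substrate. How much gets through depends on the receptors engaged and how strongly they are driven. Abolishing the BMP4 response therefore does not guarantee abolishing this one, and a residual signal would defeat a reference labeled fully off.

Raising the dose runs into a second risk. LDN-193189 also inhibits TGFBR1 as concentrations approach the micromolar range, so even 1 µM could trim SMAD2/3 phosphorylation. The planned controls might reveal either failure, but only after the material had been made. Because the two kinases act in series, however, slight inhibition of TGFBR1 should reduce ACVR1 activation and let less LDN-193189 finish the job. This would help only if SMAD2/3 phosphorylation tolerates that slight inhibition, which has to be measured.

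Feedback is less worrying. TGF-β induces SMAD7, but transcription and translation take time, so its effect at one hour should be modest and is part of the normal response. BMPs secreted during overnight starvation could raise basal SMAD1/5 phosphorylation, but the inhibitor blocks their receptors, and the unstimulated and inhibitor-only controls would show that contribution.

The set should be banked only after a small dose-finding pilot, since the risk that 1 µM alone misses one requirement is substantial, though failure is not certain. Titrate LDN-193189 up to 1 µM against TGF-β itself, with and without low, submicromolar doses of the TGFBR1 inhibitor SB-431542, using the planned timing. Choose the mildest condition that leaves phospho-SMAD1/5 at assay background while phospho-SMAD2 and phospho-SMAD3 match TGF-β plus vehicle. Then produce the four cultures with the planned controls, confirming both criteria in each lysate before release. If no condition meets both, the material should not carry that label.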